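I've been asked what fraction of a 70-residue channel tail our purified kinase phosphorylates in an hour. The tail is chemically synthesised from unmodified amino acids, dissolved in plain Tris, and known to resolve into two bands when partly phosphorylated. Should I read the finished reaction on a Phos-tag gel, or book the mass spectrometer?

Chelators spoil Phos-tag gels, but plain Tris contains none.

I would, though, be treating a starting material as blank. Anything from a living stock may bear the marks of that stock's own activities. Supposedly identical fission yeast strains can harbour an acquired antidote gene that makes a spore-killing gene look feeble. Likewise, a substrate from E. coli can arrive already phosphorylated, probably by the bacterium, and inflate the kinase's apparent yield.

But that requires a host, and this tail has never been inside a cell. Its building blocks carried no phosphate, so whatever shifts was phosphorylated in my tube. The gel will do. I'll use the tail as supplied, stop the reaction at an hour, and report the slow band divided by the sum of both bands.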